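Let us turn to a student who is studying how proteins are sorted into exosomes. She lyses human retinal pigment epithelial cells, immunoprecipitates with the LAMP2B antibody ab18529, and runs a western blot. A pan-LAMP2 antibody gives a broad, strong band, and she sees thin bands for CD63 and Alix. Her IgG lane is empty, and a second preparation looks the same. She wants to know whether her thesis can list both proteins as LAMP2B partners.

A specialist would stop at the catalog number. That antibody can bring down substantial LAMP2A, and LAMP2A associates with CD63 and Alix. Thin bands are just what the extra isoform would contribute. Notice that none of her checks would catch this. IgG captures neither isoform, repetition reproduces the error, and the isoforms run together on a pan-LAMP2 blot.

So what should she do? She should split one lysate equally among anti-LAMP2B, anti-LAMP2A ab18528, pan-LAMP2 and matched IgG, using 0.5% NP-40 for lysis and 0.15% for washes. Then she probes every eluate for both isoforms, CD63 and Alix. Above all, she looks for LAMP2A in the anti-LAMP2B lane. The evidence for this problem is qualitative and from a single human line, so her own lot needs testing.

If LAMP2A is there, she disrupts exon 9A, checks that LAMP2B and both candidates are still in the input, and precipitates again. A band that disappears depended on LAMP2A. A band that survives, and is lost when LAMP2B is removed instead, belongs on her list.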